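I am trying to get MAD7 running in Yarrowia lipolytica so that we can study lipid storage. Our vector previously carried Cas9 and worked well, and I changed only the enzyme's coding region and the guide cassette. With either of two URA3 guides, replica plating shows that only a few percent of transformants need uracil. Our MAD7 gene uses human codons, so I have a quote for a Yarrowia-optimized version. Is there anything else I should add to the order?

Add oligonucleotides for exchanging the nuclear localization signal, and try those before paying for recoding. MAD7 can perform poorly with a signal inherited from Cas9. In Komagataella phaffii, the host's Set7 signal can outperform SV40 roughly tenfold or more, while host codon optimization can wipe out editing. That evidence is limited and may not transfer to Yarrowia, so let your own assay choose.

First, give your current gene one C-terminal signal per construct, using SV40, Set7 or a candidate from a Yarrowia nuclear protein. Hold the promoter and guide fixed.

Next, cross those signals with any other coding sequences you can obtain. Treat a Yarrowia-optimized gene as one more candidate, because the best signal can depend on the gene.

For each construct, replica plate 40–70 random transformants and note the total yield. Sparse plates might indicate toxicity, so do not assume stronger expression is better.

Finally, repeat the best combinations, test the winner on your lipid genes with at least two guides each, and confirm frameshifts by sequencing.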